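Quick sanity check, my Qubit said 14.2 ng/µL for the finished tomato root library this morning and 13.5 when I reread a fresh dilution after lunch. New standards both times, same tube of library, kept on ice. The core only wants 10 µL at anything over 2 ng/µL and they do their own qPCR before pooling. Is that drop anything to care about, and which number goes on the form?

No, that drop is nothing to care about. The readings differ by about 5%, which is ordinary variation for a Qubit with a fresh dilution and new standards. Pipetting 1 or 2 µL can account for that much by itself, and a finished library won't degrade over a few hours on ice.

Put 13.5 ng/µL on the form, since it is the more recent and slightly more conservative reading, and note that it was measured by Qubit. Either number would do, as you have nearly seven times the core's minimum and they will pool from their own qPCR. If that result differs somewhat from yours, that is normal too, because it counts only molecules with both adapters.

There's no need for a third reading. Give the tube a flick and a quick spin, send 10 µL in a labelled low-bind tube, with a couple of microlitres extra if you can spare them, and keep the rest at −20 °C.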